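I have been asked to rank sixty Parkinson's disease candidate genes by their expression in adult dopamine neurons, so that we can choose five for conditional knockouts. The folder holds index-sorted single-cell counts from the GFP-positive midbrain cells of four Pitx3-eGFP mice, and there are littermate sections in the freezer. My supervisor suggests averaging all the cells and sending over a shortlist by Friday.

My ranking depends on which cells enter that average. Pitx3 also labels mostly medial neurons with little Dat (Slc6a3), and about half of those are not dopaminergic. Dat-low cells may be only a tenth of the labelled population in the brain yet exceed half after sorting. I could end up recommending a knockout for a gene expressed mainly in GABAergic neighbours.

I need evidence of identity beyond GFP, so I will cluster first and sum counts per mouse from clusters co-expressing Th, Slc18a2 and Slc6a3. That gives a ranking for classical dopamine neurons. Th-positive, Dat-low cells get a separate column, and the non-dopaminergic clusters stay out.

Next I will count GFP, TH and Slc6a3 overlap across the littermate sections, midline included, and compare those proportions with my clusters. If we want a ranking across all dopamine subtypes, I will multiply each subtype's normalised profile by its share of dopamine neurons in tissue and add the results. I cannot borrow a correction factor, because the size of this distortion rests on little evidence.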